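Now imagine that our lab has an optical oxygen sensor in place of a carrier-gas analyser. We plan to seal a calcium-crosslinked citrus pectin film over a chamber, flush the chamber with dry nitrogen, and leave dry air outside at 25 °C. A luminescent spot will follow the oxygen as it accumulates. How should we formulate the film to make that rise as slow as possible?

Most people would take calcium chloride and adjust the dose, which ignores the anion. Equal calcium supplied as propionate or acetate lets less oxygen through a dry film, whichever detector you use. We know this for one citrus pectin, but labs don't all agree, so test yours. Cast at least four independent films with propionate and four with equimolar chloride. Convert each rise to permeance and multiply by thickness. If nothing separates them, check for leaks, flaws and sensor limits. When propionate beats chloride by more than the scatter, use propionate.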